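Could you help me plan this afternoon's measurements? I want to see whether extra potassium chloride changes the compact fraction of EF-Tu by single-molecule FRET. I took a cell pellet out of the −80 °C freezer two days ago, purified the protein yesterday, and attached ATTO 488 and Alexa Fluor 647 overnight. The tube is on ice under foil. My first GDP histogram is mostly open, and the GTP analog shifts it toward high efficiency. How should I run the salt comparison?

Go ahead with the tube you have. Freezer storage is a concern when EF-Tu is frozen after labeling, since thawing can unpredictably produce a false compact signal at efficiencies of 0.9–1. Only your cells were frozen, before any dye was attached, so your sample already counts as freshly labeled.

Split it among your salt concentrations, equilibrate each portion with nucleotide, and record them with identical settings. Fit both populations among the doubly labeled molecules, keeping the highest bursts. Then compare the compact fractions, using repeat measurements to judge any difference.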